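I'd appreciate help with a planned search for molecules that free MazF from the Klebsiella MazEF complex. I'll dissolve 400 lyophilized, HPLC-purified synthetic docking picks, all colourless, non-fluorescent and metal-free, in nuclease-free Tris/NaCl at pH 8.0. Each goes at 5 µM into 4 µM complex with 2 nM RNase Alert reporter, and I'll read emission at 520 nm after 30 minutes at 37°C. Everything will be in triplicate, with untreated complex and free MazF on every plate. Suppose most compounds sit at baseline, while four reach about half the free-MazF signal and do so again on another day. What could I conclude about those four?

The reporter brightens when cleavage separates its fluorophore from its quencher, so the first question is whether the four preparations could cut RNA without MazF. To do so, they would have to cleave a substantial share of it within 30 minutes at 5 µM. Metal-free small molecules are generally orders of magnitude too slow under these mild conditions. Contaminating RNase could act that quickly, but synthetic, HPLC-purified solids in nuclease-free buffer are an unlikely source, and the many baseline compounds exclude contamination of shared reagents. Contamination of individual stocks remains possible but improbable. Optical interference is also a poor explanation for colourless, non-fluorescent compounds.

The more relevant limit concerns the size of the signal. With 4 µM complex and only 2 nM reporter, a comparable amount of free MazF may exhaust the substrate well before the reading. A small active fraction could then give half the control signal. This would alter any estimate of potency, but it would not undermine the finding that activity rose above untreated complex.

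The four are therefore reproducible primary hits that most likely relieve MazE inhibition and expose active MazF. Half the signal does not establish that half the MazF was released, nor does it distinguish full dissociation from loosening of the complex. The natural follow-up is a dose series with initial rates calibrated against free MazF, including compound-plus-reporter wells as routine confirmation, followed by size exclusion or a binding assay to demonstrate physical release.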